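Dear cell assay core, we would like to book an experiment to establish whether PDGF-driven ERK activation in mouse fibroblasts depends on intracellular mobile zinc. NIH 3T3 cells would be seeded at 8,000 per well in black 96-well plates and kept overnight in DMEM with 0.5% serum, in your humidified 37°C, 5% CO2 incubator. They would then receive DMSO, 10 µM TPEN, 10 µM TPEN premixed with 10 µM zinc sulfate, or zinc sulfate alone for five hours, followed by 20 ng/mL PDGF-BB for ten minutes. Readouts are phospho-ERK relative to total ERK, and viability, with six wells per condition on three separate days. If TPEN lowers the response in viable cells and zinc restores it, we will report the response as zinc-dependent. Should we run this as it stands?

Five hours of TPEN in low serum could injure the cells, but viability is measured and phospho-ERK is normalised to total ERK. Zinc can itself raise ERK phosphorylation, but the zinc-only arm addresses that. Evaporation should be minor in a humidified incubator, and replication over three days is reasonable.

The harder question is what the rescue proves. Premixing TPEN with equimolar zinc fills its binding site before it reaches the cells. A normal response would show that inhibition requires the unoccupied chelator, but would not identify the metal that chelator removes. TPEN also binds iron, and binds copper considerably more tightly than zinc. Copper matters particularly here because it supports the activity of MEK, the kinase that phosphorylates ERK.

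Copper could in principle displace zinc from the premixed complex, in which case rescue would favour zinc dependence. However, that exchange cannot be assumed to strip cellular copper as effectively as free TPEN does within five hours. Copper depletion could therefore produce exactly the proposed pattern of inhibition, preserved viability and rescue. This is a plausible alternative and not an established cause, but none of the four arms excludes it. Premixing TPEN with copper would not help, since that also disables the chelator.

The experiment should be booked with an added copper-selective chelator arm, such as tetrathiomolybdate, together with a labile copper measurement confirming that it depletes copper at least as much as TPEN does. If the PDGF response survives that depletion, while TPEN inhibits it and the zinc premix does not, zinc dependence becomes a well-supported reading. If copper depletion also inhibits it, the result should be reported as TPEN-sensitive, with the metal unresolved. There is high confidence that the original design alone cannot support the zinc-specific claim.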